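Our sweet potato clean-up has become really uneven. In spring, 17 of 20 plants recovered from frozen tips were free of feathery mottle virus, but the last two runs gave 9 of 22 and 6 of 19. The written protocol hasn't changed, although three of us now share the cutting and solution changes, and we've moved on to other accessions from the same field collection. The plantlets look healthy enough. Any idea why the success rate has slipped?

My best bet is that the new accessions are harder to clean, with differences between operators a close second.

1. The accessions may carry more virus. In particular, coinfection with sweet potato chlorotic stunt virus greatly raises feathery mottle levels. Test the mother plants for both, and give difficult stocks three to four weeks at about 36°C before cutting.
2. Tip size may have drifted. Larger tips include more infected tissue, some of which can survive freezing. Agree on about 1 mm with two or three primordia, using a graticule and reference photograph, and sterilise blades between tips.
3. Solution timing or temperature may vary. Better protection can keep infected cells alive outside the dome, so use small, individually timed batches at a fixed temperature.

First, sort your existing results by accession and operator. If that doesn't settle it, have all three people process about 20 tips each from both an infected spring stock and a new accession. Failure that follows the accession points to the material, while failure that follows a person points to technique.

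Meanwhile, keep the 15 negative plants isolated and retest after two to three months in soil, since healthy appearance says little about this virus. For any accession without a clean line, heat treat the regenerants and freeze again.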